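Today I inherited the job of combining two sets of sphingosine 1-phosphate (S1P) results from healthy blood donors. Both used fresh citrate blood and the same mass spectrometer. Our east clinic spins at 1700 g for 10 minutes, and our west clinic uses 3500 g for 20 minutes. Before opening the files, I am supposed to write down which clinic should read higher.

I cannot choose east just because its spin is gentler. First I need platelet counts from each clinic, since clearance varies unpredictably. If east's plasma is platelet-rich, it should read much higher. If both are depleted, I expect west slightly higher, because lengthy hard spins can add S1P, perhaps from squashed erythrocytes. That pattern does not appear everywhere, so I will have fresh donations divided between the two procedures. Before pooling, I will multiply west's values by exp(mean(ln(east/west))) from those pairs and report the factor's confidence interval.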